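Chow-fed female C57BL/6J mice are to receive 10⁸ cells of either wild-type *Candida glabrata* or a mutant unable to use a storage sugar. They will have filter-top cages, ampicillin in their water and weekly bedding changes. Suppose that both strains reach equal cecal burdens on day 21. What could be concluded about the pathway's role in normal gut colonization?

Model answer: The design tests fitness after weakening the competition. Relaxing a selective pressure allows organisms that cope badly with it to perform as well as those that cope well.

Ampicillin disturbs the yeast's bacterial competitors, so equal burdens show only that the pathway is dispensable in treated mice. Calling it unnecessary in a normal gut could miss a real defect.

That claim requires untreated mice, in which this dose can persist for three weeks at about 10³ CFU/g of cecum. Because this comes from one facility, and others see unexplained clearance within days, first pilot the wild type on plain water across several cages. Plate undiluted samples, with a detection limit of 200 CFU/g or better. If most mice plateau and remain positive on day 21 while saline controls stay negative, compare the strains without ampicillin, reporting both burden and the fraction still colonized.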